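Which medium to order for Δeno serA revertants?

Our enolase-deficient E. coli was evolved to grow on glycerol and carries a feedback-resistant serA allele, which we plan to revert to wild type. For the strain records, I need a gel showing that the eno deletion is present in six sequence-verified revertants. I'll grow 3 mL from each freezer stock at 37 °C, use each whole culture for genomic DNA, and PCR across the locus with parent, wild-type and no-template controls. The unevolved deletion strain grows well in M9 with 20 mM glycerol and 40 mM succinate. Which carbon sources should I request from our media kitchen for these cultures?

It depends on whether the revertants keep their parent's ability to live on glycerol alone. Normally you would grow a derivative in its parent's medium, but look at what you are reverting. Without enolase, glycerol carbon reaches 3-phosphoglycerate and 2-phosphoglycerate but cannot continue to PEP. One way around the block is to turn 3-phosphoglycerate into serine and deaminate that to pyruvate. Feedback-resistant SerA would let that route carry heavy flux, so restoring serine inhibition may remove the very thing that permits growth on glycerol. You could get six nearly clear tubes from six correct strains.

Succinate removes that dependence by feeding the TCA cycle and supplying pyruvate and PEP from below the block, while glycerol supplies everything above it. You need both, since succinate carbon cannot travel up through the missing enolase either. Your unevolved deletion strain already shows that the pair supports growth without the evolved bypass. The revertants will retain other evolved mutations, which could alter their growth rate, but nothing you describe suggests they have lost succinate use, and wild-type SerA should still meet ordinary biosynthetic demand.

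Would relaxing selection compromise the record? A deleted gene cannot reappear in a pure culture, and a suppressor arising elsewhere would not change the size of your PCR product. Each culture goes entirely into a DNA prep, so nothing selected in these tubes gets passed on. Modest yield is no obstacle either, because even a moderately turbid 3 mL culture provides far more template than you need, and your three controls make the bands interpretable.

Request M9 with 20 mM glycerol plus 40 mM succinate, and use it for all six revertants and the control strains. Failure on glycerol alone is a substantial risk, though untested, and this gel gains nothing from taking it. I would be very surprised if the two-substrate recipe left you short of DNA.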